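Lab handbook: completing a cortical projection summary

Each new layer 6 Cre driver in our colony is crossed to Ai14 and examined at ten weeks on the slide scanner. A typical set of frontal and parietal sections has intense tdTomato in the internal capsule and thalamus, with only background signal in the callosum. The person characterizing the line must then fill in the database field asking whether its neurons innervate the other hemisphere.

1. Enter "not detected by reporter; not excluded." Bright thalamic bundles do not prove that sparse axons would show.

2. Inject one hemisphere with a strong Cre-dependent virus, initially 200 nL of AAV2-CAG-Flex-ArchT-GFP, and allow three to four weeks. This is the essential step, because strong labeling exposes fine fibers and a one-sided source separates incoming branches from local ones.

3. Include large injections and several cortical areas, logging size beside each result. Small injections or a single area can miss a projection.

4. Verify that GFP somata carry tdTomato and stay within the intended layer and hemisphere. Stray cells would make the axons' origin uncertain.

5. Examine serial sections of the callosum and opposite cortex, mirror site first. Branches sometimes appear without a visible crossing.

6. Record negatives with the areas and sizes tested, since they apply only to those conditions. Support any claim of absence independently, for example by single-axon reconstruction with biotinylated dextran amine.

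How often reporters miss pathways is unknown, so test each line.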